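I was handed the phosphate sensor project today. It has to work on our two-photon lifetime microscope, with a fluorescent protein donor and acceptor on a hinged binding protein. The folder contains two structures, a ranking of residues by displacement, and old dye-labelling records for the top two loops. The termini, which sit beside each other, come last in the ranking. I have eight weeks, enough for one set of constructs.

Above all, I need to cross every native and circularly permuted donor and acceptor on those termini, keeping the linkers short. The ranking ignores rotation, which can change transfer, and hence lifetime, at constant distance. Nor do the dye records tell me whether the loops can carry whole proteins and still close. I'll measure each pair with and without phosphate, calculate E = 1 − τ(sensor)/τ(donor alone), and keep reversible shifts of either sign. Rotation is only the probable mechanism and the precedent is slim, so loops remain my fallback.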